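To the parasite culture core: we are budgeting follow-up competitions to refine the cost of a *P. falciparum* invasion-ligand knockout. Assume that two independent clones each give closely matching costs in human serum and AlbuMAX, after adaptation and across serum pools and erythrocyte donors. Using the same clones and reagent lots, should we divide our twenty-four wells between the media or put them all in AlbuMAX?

A stray mutation is the standard worry with knockouts, but agreement between independent clones makes that unlikely.

Your second option does resemble a risky design, in which fitness is measured in one environment and assumed to hold in others. With EBA-140, for example, AlbuMAX can show a barely detectable cost where serum shows one roughly nine times greater, and nobody knows why. That is why we begin new knockouts in both.

For one medium to mislead in that way, however, the two must give different answers for your lines. On your stated premise they agree, under a properly repeated comparison, and AlbuMAX can serve for the follow-up.

Put all twenty-four wells in AlbuMAX, twelve per clone. We will mix synchronized rings 1:1 with the parent, sample each cycle for eight cycles, and return a cost and standard error for each clone.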